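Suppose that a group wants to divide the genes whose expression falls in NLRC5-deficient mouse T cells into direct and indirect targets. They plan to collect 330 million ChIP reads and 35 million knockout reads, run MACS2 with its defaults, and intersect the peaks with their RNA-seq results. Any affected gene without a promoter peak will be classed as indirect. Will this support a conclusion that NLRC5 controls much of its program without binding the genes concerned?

The usual approach equates "uncalled" with "unbound", which turns every missed peak into evidence for indirect control. With MACS2 2.0.10, an NLRC5 library this deep and a shallow control give only about half the peaks of smaller subsets, and true sites go missing. Other versions need checking.

The test follows from how reads arise.

1. Reads sample the fragments in the immunoprecipitate, so a random subset samples the same binding events.

2. Discarding reads cannot create binding. A real site called in subsets but absent from the full call was therefore lost in analysis.

3. One draw is subject to chance. Take five of 30 million reads, call them and the full library with one control and default settings (q = 0.05), and find recurring coordinates that the full call lacks.

4. Draws also sample the library's artifacts, so those sites require a biological replicate or ChIP-qPCR against the knockout.

The plan alone cannot support the claim. Inspect promoter tracks for weak binding, and classify genes using the subset peaks if missing sites are confirmed, or the full call otherwise.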